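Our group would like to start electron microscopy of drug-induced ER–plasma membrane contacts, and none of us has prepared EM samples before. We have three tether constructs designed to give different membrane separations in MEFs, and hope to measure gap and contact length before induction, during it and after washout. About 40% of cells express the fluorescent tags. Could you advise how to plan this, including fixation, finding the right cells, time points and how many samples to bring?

I'd use conventional thin-section TEM on sorted cells, and involve your EM facility before growing anything, since they can handle the osmium, embedding and sectioning. Sort for a matched, moderate level of both tags and replate a day or two beforehand, because you can't recognize expressing cells in EM. Without a sorter, map fluorescent cells on gridded dishes.

Fix attached cells at about 70% confluence in 2.5% glutaraldehyde in 0.1 M cacodylate, pH 7.4, for an hour at room temperature in a fume hood. Ask for reduced osmium, flat embedding and 50 to 70 nm sections perpendicular to the substrate.

Choose times by live fluorescence of each construct first: uninduced, the plateau (often 15 to 30 minutes), and when recovery levels off. Check washout particularly, since rapamycin tethers barely reverse and abscisic acid ones take hours. Longer rigid spacers tend to give larger contacts that form sooner, dissolve more slowly and level off further above baseline. Set a common washout time from the slowest construct, probably your widest, and compare each with its own uninduced sample, since some induced contacts may remain.

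Start with a pilot of one construct, with and without drug, in duplicate. The full design is nine conditions plus parental cells with and without drug, giving 33 samples over three independent experiments. Image 10 to 15 cell profiles per sample, blinded, at about 1 nm per pixel or finer. Measure gaps only where both membranes are crisp, and record contact length and the fraction of plasma membrane covered.

Chemical fixation can distort spacing, so if your designs differ by only about 5 nm, use high-pressure freezing or cryo-electron tomography for the induced samples.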